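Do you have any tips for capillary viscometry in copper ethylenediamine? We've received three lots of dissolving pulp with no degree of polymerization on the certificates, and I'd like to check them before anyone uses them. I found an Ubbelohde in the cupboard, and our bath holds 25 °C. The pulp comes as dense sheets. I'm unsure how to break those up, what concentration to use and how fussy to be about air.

Aim for about 0.1 to 0.2 g of dry pulp in 50 mL of 0.5 M CED, using ISO 5351 as your guide. First check that your Ubbelohde drains that solvent in roughly 100 seconds or more, since much faster flow may need a kinetic energy correction.

Peel the sheets into thin layers and tear them small, avoiding milling, which can shorten chains. Measure moisture on a separate portion. Shake the pulp with 25 mL of water and a few pieces of copper wire until no lumps remain, then add 25 mL of 1 M CED and shake until dissolved, usually within 30 minutes. Soak stubborn sheets overnight in the water first.

Air matters, because oxygen degrades cellulose in CED. Flush the bottle with nitrogen or leave no headspace, and measure promptly. Equilibrate at 25.0 ± 0.1 °C and take three timings, looking for agreement within 1%. Steadily falling times suggest oxidation, while erratic ones suggest undissolved fibers.

Divide solution time by solvent time and get intrinsic viscosity from the standard's table, adjusting concentration so that intrinsic viscosity times concentration is similar for all lots. A common conversion is DP^0.905 = 0.75 × intrinsic viscosity in mL/g, but state it, since conventions differ. Run each lot in duplicate.

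Wear goggles and gloves, collect the copper waste, and rinse the viscometer with CED before water, which precipitates cellulose in the capillary.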